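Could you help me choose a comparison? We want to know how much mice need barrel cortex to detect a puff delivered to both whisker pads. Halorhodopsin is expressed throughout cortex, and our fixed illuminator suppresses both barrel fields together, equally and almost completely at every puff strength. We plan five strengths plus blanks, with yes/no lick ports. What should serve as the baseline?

Incomplete silencing is the usual worry, but your suppression holds across the stimulus range.

I would also ask whether the intervention removes something extra, as when a mutation meant to stop an RNA-export protein clustering also keeps it out of the nucleus. Silencing one hemisphere can do that, biasing reports toward "no" when contralateral to the stimulus and "yes" when ipsilateral, probably by unbalancing downstream circuits. Reports vary, so check with bilateral trials if you ever adopt that design.

That imbalance requires unequal treatment of the hemispheres, however, and your illuminator suppresses them together and equally. Use ordinary, randomly interleaved light-off trials as the baseline. Fit a psychometric curve to each condition, and compare slopes, reporting false alarms alongside.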